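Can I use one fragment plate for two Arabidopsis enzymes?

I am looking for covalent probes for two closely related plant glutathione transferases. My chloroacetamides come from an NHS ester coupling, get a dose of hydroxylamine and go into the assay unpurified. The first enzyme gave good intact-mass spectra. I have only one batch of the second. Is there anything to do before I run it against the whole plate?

**Best answer:** Check that it tolerates the hydroxylamine, which can wipe out one protein's MS signal while sparing a close homologue. Nobody has established a safe level.

Run your full incubation with DMSO, hydroxylamine alone, and amine-free reaction mixture with and without quenching. Compare absolute protein signal. If hydroxylamine lowers it, make an unquenched plate, provided the unquenched blank leaves most protein unmodified. Heavy +76 Da background means you need less ester or purified products. Include reagent-only wells, discard fragments that attach repeatedly, and confirm hits with pure material.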